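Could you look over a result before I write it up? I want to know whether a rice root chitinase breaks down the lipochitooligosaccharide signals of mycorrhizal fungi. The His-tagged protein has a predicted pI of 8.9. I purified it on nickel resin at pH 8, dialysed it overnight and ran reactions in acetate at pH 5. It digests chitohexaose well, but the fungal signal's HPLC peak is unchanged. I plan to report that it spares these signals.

That report could mistake an effect of your conditions for substrate specificity. A chitinase handled this way can digest chitin oligomers while showing none of its activity on acylated signals, so chitohexaose does not validate your negative. The acidic assay may be unsuitable, or the protein may be unstable near its pI. Since the decisive factor is unknown, change extraction, handling and assay together.

1. Lyse cold at pH 7.5 in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole. Wash the resin with the same buffer containing 20 mM imidazole.
2. Elute in 1.5 resin volumes with 600 mM imidazole, readjusting that buffer to pH 7.5.
3. Immediately add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Expect about 0.47 volumes, but rehearse on blank buffer.
4. Quantify against BSA on a gel and use the protein fresh. Skip dialysis, because strong dilution into the assay takes care of the imidazole.
5. Incubate 0.25 µg/mL enzyme with 60 µM substrate in 100 µL of 25 mM potassium phosphate, pH 7.0, containing 0.5% DMSO and 10 µg/mL BSA. Allow 12 hours at 37 °C, alongside an identically treated empty-vector preparation.
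6. Extract with an equal volume of n-butanol, dry the upper phase and redissolve it in minimal DMSO.
7. Separate on C18, starting with 35% acetonitrile containing 40 mM ammonium acetate, and confirm acylated fragments by mass spectrometry.

If the substrate survives, compare pH 5, 6 and 7 with one fresh batch, add more enzyme with imidazole-matched controls, and try differently substituted signals. Support for this recipe comes from a single enzyme acting on rhizobial Nod factors, so those checks matter for your fungal substrates.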